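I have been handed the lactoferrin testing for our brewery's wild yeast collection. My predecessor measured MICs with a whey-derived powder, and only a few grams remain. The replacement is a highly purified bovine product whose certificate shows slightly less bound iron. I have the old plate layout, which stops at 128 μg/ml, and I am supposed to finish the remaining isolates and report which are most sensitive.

My first thought is that less iron should make the replacement at least as good. But I don't know how much of either product is cleaved. Intact protein can be roughly 16 times weaker than fragment-rich powder even at lower saturation, so I could mistake a change of bottle for resistant yeasts.

I will therefore run both on SDS-PAGE first, at 2 and 100 μg to catch faint fragments, and follow up with MALDI-TOF.

Next I need to separate origin from iron. Each product gets an untouched aliquot, one stripped by a day of dialysis in pH 3 citrate and a day in water, and one loaded with two equivalents of ferric nitrilotriacetate and dialysed. After remeasuring protein and iron, I will test all six on the same isolates, extending the plates to 1,024 μg/ml.

If the stripped aliquots differ well beyond twofold, source matters and I cannot pool old and new MICs. Blaming fragments would still take size fractions, since that link is only correlational, and brewery yeasts may behave differently.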